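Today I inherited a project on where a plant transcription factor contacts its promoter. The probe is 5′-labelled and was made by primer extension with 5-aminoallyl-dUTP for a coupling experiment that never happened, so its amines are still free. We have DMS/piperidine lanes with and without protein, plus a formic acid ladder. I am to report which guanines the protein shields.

The way this probe was made changes how I must read it. Aminoallyl-dU pairs like thymine, yet it gives cleavage bands after either DMS or formic acid followed by piperidine. Calling every DMS band a guanine would misplace the binding site, with the error growing at each modified residue I passed.

My map should allow for A, G and aminoallyl-dU in the ladder, and for G and aminoallyl-dU in both DMS lanes. Ordinary thymines in the primer should still leave gaps. I will fix the register at an unmistakable group of bands and check the count against the sequence in both directions.

Only then will I subtract background, normalise each lane to its total signal, and compute 1 − (bound intensity / free intensity) at each guanine. Modified positions get their own column because they do not report guanine N7 accessibility.

Support for this cleavage is thin and comes from aptamer DNA, so I should confirm it in our duplex. A probe made with dTTP will serve, provided I compare patterns and allow for different mobilities.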